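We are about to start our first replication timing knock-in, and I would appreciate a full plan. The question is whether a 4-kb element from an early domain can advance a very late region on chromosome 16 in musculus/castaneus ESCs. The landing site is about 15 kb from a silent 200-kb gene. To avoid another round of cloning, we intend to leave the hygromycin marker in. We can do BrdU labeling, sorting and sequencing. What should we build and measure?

Your most important choice is the marker's promoter, and it should be human PGK. The familiar mouse Pgk1 promoter can advance a silent late domain on its own, and CAG can advance it more. Either could imitate your element or conceal its effect. Transcriptional elongation is the likely cause, although the mechanism is unsettled.

1. Sequence the promoter to establish that it is the human one. A label saying "PGK" is not enough.

2. Make the marker transcript short, end it with a polyA signal and point it away from the 200-kb gene. Human PGK can also advance timing if it drives a long transcript. Add flanking recombinase sites in case you need to excise it.

3. Edit one allele, making an element-plus-cassette line and a cassette-only line with identical position and orientation.

4. Run Repli-seq on both lines and the parent, with biological replicates, and assign reads to alleles using strain variants.

5. Calculate T = log2(early/late) in 50-kb bins. Then calculate advance = (T of edited allele − T of homolog) − (the same difference in parental cells). Test each bin and average over the domain.

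6. Require the cassette-only advance to fall within replicate variation. Your region is very late, where two fractions can miss a small shift, so confirm this with multi-fraction Repli-seq.

7. Sequence nascent RNA from both edited lines, resolve it by allele, and look beyond the polyA signal for readthrough.

8. If the control shifts, excise or redesign the cassette. If the element increases transcription, excise the cassette and remeasure before claiming an independent effect.

Keep the control even with the recommended promoter. Human PGK leaves timing unchanged at most sites, but its advantage over mouse PGK rests on one locus in one cell type, and no universally safe expression level or transcript length is known. RNA data cannot replace that control, since transcription and timing can each change without the other.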